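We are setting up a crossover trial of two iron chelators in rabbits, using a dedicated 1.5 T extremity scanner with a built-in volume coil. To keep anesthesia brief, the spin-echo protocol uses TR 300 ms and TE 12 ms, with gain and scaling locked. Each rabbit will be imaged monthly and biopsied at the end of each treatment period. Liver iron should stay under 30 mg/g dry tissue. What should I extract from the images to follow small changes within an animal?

Extract the plain mean liver signal. Small changes are easily buried if you normalize to muscle, because any visit-to-visit wobble in muscle then looks like a change in iron. Short TR appears to make this worse, and a locked scanner offers little scaling variation to remove in return.

At each visit, average a vessel-free patch of central liver roughly 10 mm square and call it S. Using the biopsy visits, fit ln(iron) = a + b × S in a mixed model, giving each rabbit a random effect and letting residual variance depend on signal. Convert the remaining visits with exp(a + b × S).

Image a phantom in every session, since drift could pass for a treatment effect. If servicing alters the gain, coil or scaling, the equation no longer applies.

This advice rests on limited data from different equipment, so test it on yours. Save a paraspinal reading from each slice, fit the ratio in the same way, and predict held-out rabbits. Muscle belongs in the endpoint only if it brings those predictions closer to biopsy.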